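Many laboratory processes work best at moderate strength, because pushing harder encourages something that competes with them.

Yeast can be engineered to destroy a selected protein when given a plant hormone. Making the hormone's receptor very abundant can leave more of the protein intact, possibly because separate receptors occupy the target and the destruction machinery instead of joining them.

Likewise, chemists halt glutaraldehyde cross-linking with lysine hydrochloride. The coloured product appears fastest at a middling dose, and more slowly with a great excess, probably because the reagent brings salt along. In both cases, generosity backfires.

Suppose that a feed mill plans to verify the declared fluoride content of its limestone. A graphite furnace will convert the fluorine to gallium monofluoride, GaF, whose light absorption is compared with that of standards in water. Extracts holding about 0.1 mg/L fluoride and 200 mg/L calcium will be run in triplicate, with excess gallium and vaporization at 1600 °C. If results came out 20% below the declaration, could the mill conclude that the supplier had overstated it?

Here too a setting is turned well up, with no gentler trial to reveal a competitor. Temperature corresponds to the receptor or the lysine, although the chemistry is unrelated. At 1600 °C calcium probably becomes free atoms, which bind fluorine almost as tightly as gallium does. Recovery drops by about a fifth, enough to explain the entire discrepancy. The supplier could be exactly right.

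The furnace should be only hot enough to make GaF efficiently, around 1300 °C, where that much calcium does no harm. The mill should scan from 1000 to 1600 °C, work just above the signal peak, and verify recovery with added calcium. It should then calibrate within each extract by adding 0.1 mg/L fluoride, and compare with a fluoride electrode before disputing the declaration.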